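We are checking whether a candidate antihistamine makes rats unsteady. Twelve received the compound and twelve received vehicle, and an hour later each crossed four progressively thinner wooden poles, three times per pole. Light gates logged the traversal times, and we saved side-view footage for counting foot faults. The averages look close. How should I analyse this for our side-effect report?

Start with the footage, because an unsteady rat might hug the pole and shuffle over without losing time. Have someone unaware of treatment mark each attempt as walked, crawled (dragging the belly or gripping the sides) or failed. Calculate each rat's fraction walked, counting failures among its attempts. Compare treatments pole by pole, as only the middle sizes or the thinnest may separate them. Then examine times and faults within each style. The evidence comes from mice and is mixed across labs, so check whether crawling actually costs your rats time on a given pole.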